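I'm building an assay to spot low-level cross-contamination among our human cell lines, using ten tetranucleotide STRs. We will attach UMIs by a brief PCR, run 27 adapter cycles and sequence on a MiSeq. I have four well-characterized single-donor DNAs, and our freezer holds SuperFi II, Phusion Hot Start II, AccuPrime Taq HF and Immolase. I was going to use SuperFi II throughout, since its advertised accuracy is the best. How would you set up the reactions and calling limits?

Choose the barcoding enzyme by measuring its stutter. Products one repeat short will be your main mimic of contamination, and they come from slippage, whereas advertised accuracy concerns substitutions. SuperFi II can stutter about twice as much as Phusion, even though each has proofreading and a DNA-binding domain. The few barcoding cycles can also outweigh the adapter step, even before consensus.

1. Begin with Phusion Hot Start II. In 10 µL, combine 0.1 U enzyme, its buffer, 2.5 mM MgCl₂, 0.2 mM dNTPs, 0.5 M L-carnitine, 40–100 nM of each primer and 1 ng DNA. Run four cycles, annealing for six minutes near 59 °C.
2. Barcode the same four DNAs with each other candidate in its own buffer. Use SuperFi II for every adapter PCR, so that differences trace to barcoding.
3. Calculate the share of reads assigned to STRs. With so little enzyme and primer, expect AccuPrime to waste most reads and Immolase nearly all.
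4. At each locus, count n−1 reads, n+1 reads and other errors, and divide each count by all assigned reads.
5. Repeat the calculation after consensus, accepting families with three or more reads. Stutter should drop around threefold, but expect the poorer enzyme to stay proportionally poorer, since early slips can dominate a family. The two Taq-based enzymes will probably leave more substitutions too.
6. Look inside families whose consensus is wrong. If no member has the true allele, the error probably dates from barcoding.
7. Keep the enzyme that combines low consensus error with good STR yield. Only then vary the adapter enzyme, expecting a smaller benefit.
8. Set each locus's calling limit above the stutter seen across replicates of the final protocol. Measure it again whenever an enzyme or lot changes.

Treat the twofold gap as provisional. The evidence is narrow, SuperFi II may vary between lots, and other cycling conditions or repeat lengths could shift it, so let your own controls decide.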